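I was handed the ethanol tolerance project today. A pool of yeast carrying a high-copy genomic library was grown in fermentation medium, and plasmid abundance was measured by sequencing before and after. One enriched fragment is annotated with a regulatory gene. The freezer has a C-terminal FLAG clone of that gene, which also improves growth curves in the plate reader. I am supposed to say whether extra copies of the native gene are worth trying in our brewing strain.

I should test the complete gene without FLAG before recommending anything, and translate across the enriched plasmid's junctions. Read counts tell me which fragment prospered, but an annotation can hide a missing stop codon. In that case the protein ends in residues borrowed from the vector. FLAG changes the same end, so the growth curves might be repeating the accident. Native copies could do nothing.

I'll sequence both boundaries, find the start and first in-frame stop, and note what was lost or added. Even if the gene is intact, FLAG needs its control. I'll clone the wild-type gene with its promoter and 3′ UTR into the pool's vector, then run it against the enriched clone, the FLAG clone, and empty vector in one microplate with one batch of medium.

A similar benefit would justify trying extra copies. Otherwise I'll remake the library variant and an unrelated tail fusion with matching flanks, to see whether changing the end is what helps. There is too little evidence to guess the odds, so I need that plate.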